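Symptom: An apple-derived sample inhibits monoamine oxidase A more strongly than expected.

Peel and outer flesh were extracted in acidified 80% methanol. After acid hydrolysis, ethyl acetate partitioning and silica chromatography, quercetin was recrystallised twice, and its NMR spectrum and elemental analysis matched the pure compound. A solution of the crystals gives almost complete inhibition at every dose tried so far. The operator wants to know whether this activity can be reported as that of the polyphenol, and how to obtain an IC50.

Assessment: The usual approach is to fit a dilution curve and credit the polyphenol, and its flaw is that other extracted material may also inhibit the enzyme. This matters for apple flesh extracts that have only been clarified. They retain thaumatin-like protein, visible near 33 kDa on a Coomassie gel, and that protein fraction is inhibitory too. Such extracts need a gel check and separation before their activity is assigned.

Here, however, the sample is a recrystallised compound of verified purity. Partitioning, chromatography and crystallisation have already left the protein behind. The usual reading is sound, and no protein gel or gel filtration is needed. Quercetin is a known monoamine oxidase A inhibitor, so the doses are probably just too high.

Action:

1. Weigh the crystals and make a fresh stock in DMSO, allowing for any water of crystallisation. Protect it from light.

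2. Make threefold dilutions, continuing until inhibition disappears. Hold the final DMSO concentration constant at 1% or less, and inspect the strongest wells for precipitate.

3. Include a vehicle control, a reference inhibitor and an enzyme-free blank for each dose.

4. Choose a direct readout, such as kynuramine conversion, because quercetin interferes with peroxidase-coupled detection. Check for quenching by adding the sample to a product standard.

5. Record rates while the reaction is linear, keeping the substrate concentration and preincubation time fixed. Subtract the blanks and divide by the vehicle rate.

6. Fit a four-parameter logistic curve to the remaining activity, and confirm the midpoint with independently prepared dilutions.

Reporting: State the IC50 in molar units of quercetin, together with the assay conditions. The value applies to the purified compound. It does not show what accounts for the activity of the original crude extract, where protein would still have to be considered.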